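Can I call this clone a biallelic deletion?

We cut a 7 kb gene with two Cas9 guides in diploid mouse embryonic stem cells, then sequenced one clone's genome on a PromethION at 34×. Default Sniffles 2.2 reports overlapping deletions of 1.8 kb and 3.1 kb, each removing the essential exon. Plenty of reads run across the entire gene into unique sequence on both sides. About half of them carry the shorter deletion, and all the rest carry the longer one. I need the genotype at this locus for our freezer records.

Pairs of deletions like yours arise because the cell repairs each cut chromosome separately, often losing a different amount of DNA from each. A read that crosses the whole locus shows the outcome on one chromosome.

You can use the calls as they stand. Trouble with default Sniffles comes when one allele has a call and the other is assumed to be intact because nothing was reported. Events longer than 50 kb must pass a coverage filter, and a real deletion can fail it. In that situation, you would withhold the genotype until you had examined regional depth.

Your spanning reads settle the matter. They divide into two roughly equal groups, each with its own deletion and both anchored outside the gene. You have therefore observed both alleles directly, and both events are far too short for that filter to apply. Loosening it would add nothing to this genotype.

Enter the clone as compound heterozygous for the 1.8 kb and 3.1 kb deletions, save the junction coordinates, and continue to your usual check for loss of protein.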